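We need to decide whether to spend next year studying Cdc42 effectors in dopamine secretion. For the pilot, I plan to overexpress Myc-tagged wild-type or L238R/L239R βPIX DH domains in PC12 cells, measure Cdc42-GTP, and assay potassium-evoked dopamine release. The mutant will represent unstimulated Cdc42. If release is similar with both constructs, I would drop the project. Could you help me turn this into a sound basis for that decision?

The most important change is to add cells expressing the Myc tag alone. In PC12 cells, the dead βPIX DH domain raises active Cdc42, as the wild type does. The likely reason is that it competes for myosin II, freeing endogenous exchange factors from inhibition. Similar secretion with your two constructs could therefore mean that both altered it, and you might abandon a good project. The Cdc42 result varies from lab to lab, so build the check into your pilot.

First, transfect the tag, wild-type and mutant constructs side by side. Match transfection conditions and harvest times, and prepare sister wells for secretion and biochemistry.

Second, measure Cdc42-GTP and total Cdc42 in each lysate. Divide the first by the second, then compare each fragment's ratio with the tag's. Repeat with independent transfections. If the mutant reproducibly moves the ratio either way, it cannot stand for unstimulated Cdc42.

Third, ask whether the mutant loosens the association between endogenous βPIX and myosin. One practical way is to immunoprecipitate βPIX using an antibody whose epitope lies outside the DH domain, then blot for myosin IIB and βPIX. Divide the myosin signal by recovered βPIX. A value below that of the tag sample shows reduced association. It does not show that freed exchange factors activated Cdc42, since active Cdc42 itself breaks up these complexes.

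Fourth, express dopamine release for each fragment relative to the tag, and set those values beside the Cdc42 ratios.

Finally, make the decision from both measurements. If neither fragment moves Cdc42, the pilot has not tested your question. If Cdc42 rises while release stays at the tag level, extra activity has not changed secretion under these conditions. If both fragments raise Cdc42 and shift release away from the tag level, keep the project and follow that lead, however alike the two fragments look.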